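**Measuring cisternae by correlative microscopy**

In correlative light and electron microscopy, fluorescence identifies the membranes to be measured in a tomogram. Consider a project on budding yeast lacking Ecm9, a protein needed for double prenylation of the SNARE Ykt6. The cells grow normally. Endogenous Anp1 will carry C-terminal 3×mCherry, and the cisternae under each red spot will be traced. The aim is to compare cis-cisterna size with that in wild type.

Establish the marker before preparing any sections. In the BY4741 background, wild type accepts this fusion, but expect trouble obtaining it in ecm9Δ. Tag ANP1 and the tolerant locus SEC7 in both strains at once. Failure of the control calls for transformation troubleshooting. Failure confined to ANP1 in the mutant calls for trying another marker or tag.

Even untagged Anp1 is reduced in Golgi purified from this mutant, as are most Golgi glycosyltransferases, though this rests on one purification approach.

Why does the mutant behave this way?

The cause of the tagging failure is unknown. It could be a genetic interaction or a technical problem with the fusion, and lethality has not been established. The depletion might reflect impaired recycling, lower total enzyme levels, or relocation of the protein used for purification.

Whatever the cause, cisternae too dim to see would never be selected for tracing. Compare total and punctate fluorescence between strains, and accept a size difference only when cisternae located with a second, non-glycosyltransferase cis marker show it too.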